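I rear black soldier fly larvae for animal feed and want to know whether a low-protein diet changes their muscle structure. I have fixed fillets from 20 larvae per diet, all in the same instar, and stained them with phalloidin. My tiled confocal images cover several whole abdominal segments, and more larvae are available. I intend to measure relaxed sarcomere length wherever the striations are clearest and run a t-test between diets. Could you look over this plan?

Compare the diets at equal fibre length. In Drosophila larvae, sarcomeres lengthen with growth even within an instar, so a diet that merely stunts growth could appear to alter muscle structure. Findings differ between labs, and you need to test the relationship in your species.

1. Choose one identifiable muscle in consistently pinned fillets. Record its sarcomere length and its length between attachments.
2. Plot one against the other for each diet. The slope multiplied by the gap in mean fibre length approximates the bias in your planned test.
3. Before comparing diets, fix a fibre-length window that both occupy. Derive it from your animals, since the 400–500 µm used in Drosophila may not transfer.
4. Average eligible fibres per larva, check that fibre lengths are balanced, and compare diets, reporting exclusions.

If overlap is poor, dissect better-matched larvae. Also note body shape and measure crawling. In Drosophila, the Tubby shape marker shortens sarcomeres and reduced contraction can lengthen them, so a remaining diet effect could be indirect.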